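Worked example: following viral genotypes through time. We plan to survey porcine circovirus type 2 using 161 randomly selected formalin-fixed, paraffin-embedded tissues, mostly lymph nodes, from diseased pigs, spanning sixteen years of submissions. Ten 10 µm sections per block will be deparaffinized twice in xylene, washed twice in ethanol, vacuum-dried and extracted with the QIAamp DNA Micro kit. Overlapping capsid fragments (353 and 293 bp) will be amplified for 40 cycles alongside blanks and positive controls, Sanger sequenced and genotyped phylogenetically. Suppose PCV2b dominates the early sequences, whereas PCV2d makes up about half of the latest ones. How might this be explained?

My early and late samples differ in block age as well as collection date, so I first wonder about DNA damage. Formalin fragments and crosslinks DNA, storage worsens it, and 293–353 bp targets are long enough that older blocks may fail more often. But I am comparing genotype proportions within each period, and both genotypes have essentially the same size, composition and amplicon lengths. The loss should largely cancel. To turn a true half share of PCV2d into an apparent tenth, old PCV2d samples would have to succeed about nine times less often than old PCV2b samples. Differences in viral load could introduce some selection, but hardly that much, especially as diseased lymph nodes are often rich in virus.

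Could fixation instead create the wrong genotype? Cytosine deamination causes scattered substitutions, whereas PCV2d is recognised by a coordinated pattern across the capsid gene. Random damage won't reproduce that. A primer preference could skew the absolute proportions, but the same primers are used throughout, so I wouldn't expect it to create a large trend.

I would read this as a real shift from PCV2b towards PCV2d among the diseased pigs submitted, consistent with the recognised worldwide shift. The likeliest explanation is introduction and spread through pig movements, possibly helped by a fitness advantage or selection in vaccinated herds. These sequences can't separate those causes or demonstrate greater virulence or vaccine escape. I'd report sequencing success by year, expecting block age mainly to reduce the precision of the early estimates.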